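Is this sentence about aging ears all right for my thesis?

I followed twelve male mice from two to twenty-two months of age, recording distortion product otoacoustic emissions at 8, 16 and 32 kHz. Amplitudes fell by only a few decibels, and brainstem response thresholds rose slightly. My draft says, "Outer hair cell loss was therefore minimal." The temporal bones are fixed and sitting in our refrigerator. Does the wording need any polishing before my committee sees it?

Your recordings cannot support that sentence. Emissions can stay almost unchanged in old mice even where half or more of the outer hair cells have gone, and brainstem thresholds may give little warning. Your 8 and 16 kHz results are the least reassuring, because well-hearing strains can lose apical cells first. How widely this holds across strains is uncertain, so check your stored ears.

Stain whole mounts with phalloidin and a myosin VI antibody. At measured distances from the apex, including all three frequency places, count outer and inner hair cells separately per 100 micrometers. Add fields where gaps cluster. Do the same in young males of your strain, then calculate survival at each place as 100 × old density / mean young density. If a count is low, verify the mapping and adjacent fields, and report it even though the emission was normal.

If you cannot do this before submitting, write: "Emission amplitudes were largely maintained at the levels tested. Outer hair cells were not counted, and substantial loss remains possible."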